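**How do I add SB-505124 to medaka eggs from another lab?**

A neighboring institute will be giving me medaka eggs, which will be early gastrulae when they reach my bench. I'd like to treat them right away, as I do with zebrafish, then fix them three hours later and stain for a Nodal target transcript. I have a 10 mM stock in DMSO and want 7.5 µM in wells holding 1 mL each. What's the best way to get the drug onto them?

**Best answer**

Make up the treatment medium in bulk and put it on as soon as the eggs are sorted. The time to hold off with medaka is before the blastula stage, when a Nodal inhibitor can make the embryos disintegrate. Gastrulae are already past that point, so your usual habit is fine.

The stock volume equals the final concentration times the final volume, divided by the stock concentration. For 10 mL at 7.5 µM, that means 7.5 µL of your 10 mM stock, made up to volume with embryo medium. Mix it well. This is more accurate than pipetting 0.75 µL into every well. Prepare another 10 mL containing 7.5 µL of plain DMSO, so both solutions have 0.075% solvent.

Warm both to 28 °C. Separate the eggs with forceps, discard any damaged ones, and divide siblings between the wells. Draw off the transport medium one well at a time and replace it with 1 mL of drug or control solution. Treat on arrival, and fix both groups three hours later as you planned.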